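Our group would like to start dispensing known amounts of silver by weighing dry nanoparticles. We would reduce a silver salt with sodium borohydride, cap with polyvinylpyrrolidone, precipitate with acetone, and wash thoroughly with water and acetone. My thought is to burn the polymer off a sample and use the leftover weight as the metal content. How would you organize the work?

Build it around an elemental assay. Your route leaves sodium borate in the silver powder even after thorough washing, and burning won't remove it, so the leftover weight tells you only the most silver there could be.

Look for the salt by X-ray diffraction, comparing low-angle peaks with borax and tincalconite references. Then, even with a clean pattern, dissolve a weighed sample in nitric acid and measure silver by atomic absorption. Divide silver found by sample weight, and dispense your target silver mass divided by that fraction.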